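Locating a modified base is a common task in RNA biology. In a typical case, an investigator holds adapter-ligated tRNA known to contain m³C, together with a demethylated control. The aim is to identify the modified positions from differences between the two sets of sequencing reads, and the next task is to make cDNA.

The methylated base here is cytidine, and polymerase behavior must be judged separately for each modification. Reputations earned at m¹A or through low overall fidelity favor HIV-derived enzymes, but they undervalue ProtoScript II. This M-MuLV derivative passes m³C while leaving abundant mismatches, chiefly C-to-T. Use it first, at 42 °C in its ordinary buffer with 1 mM dNTPs. Its lead rests on limited evidence and could shift with sequence or buffer. To test alternatives, copy a synthetic m³C template and compare the proportion of reads reaching the site that both continue and carry a mismatch.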